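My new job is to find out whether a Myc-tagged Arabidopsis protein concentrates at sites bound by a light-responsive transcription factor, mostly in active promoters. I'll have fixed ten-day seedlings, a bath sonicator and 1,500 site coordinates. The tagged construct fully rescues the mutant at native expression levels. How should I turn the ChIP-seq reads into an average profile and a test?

People will ask whether the tag spoils the protein, but full rescue at native levels is good reassurance. I'm more concerned that the list selects places with a character of their own. If that character adds to my measurement, the list will look special whatever my protein does. Yeast screens meet this when they judge time before division by volume gained: growth rate also enters the score, so slow growers seem to hurry.

For me, the extra term is DNA recovery. At mammalian intronic CTCF sites, input alone can form a two- to threefold hill, probably because accessible chromatin breaks up readily. It persists after mappability correction, while IgG and matched control sites may show nothing. I don't know its size in seedlings, but open promoters could plausibly give me a false partnership between two proteins.

I'll therefore reserve input from every preparation and sequence it as deeply as the ChIP. Each site gets an unbound control at the same distance from a transcription start. I'll plot all four profiles and test whether ChIP per input differs between sites and controls. Active promoters can beat input even without the target, so a positive needs two more things: no input dip that explains it, and loss of enrichment when I use the same Myc antibody on untagged seedlings.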